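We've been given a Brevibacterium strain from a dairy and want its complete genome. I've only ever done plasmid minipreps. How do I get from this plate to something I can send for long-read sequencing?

Grow a fresh culture, weaken its tough wall with lysozyme, and extract high molecular weight DNA. Skip the miniprep kit, which discards chromosomal DNA.

1. Restreak for purity, then grow one colony in 10 mL tryptic soy broth, shaking at 28 to 30 °C for one to two days. Save a glycerol stock.
2. Pellet 2 to 4 mL in late log phase, since older cells resist lysis. Freeze spare pellets.
3. Resuspend in TE with 20 mg/mL lysozyme and incubate at 37 °C for one to two hours.
4. Follow the Gram-positive protocol of a kit such as Monarch HMW or MagAttract HMW, including proteinase K and RNase A. If the lysate stays cloudy, repeat with mutanolysin alongside the lysozyme.
5. Use wide-bore tips, avoid vortexing, and let the DNA dissolve overnight in 10 mM Tris, pH 8.
6. Aim for at least 1 µg by Qubit, 260/280 near 1.8, 260/230 around 2, and fragments mostly above 20 kb on a TapeStation.
7. Confirm your provider's requirements and ship on cold packs. Request 50 to 100-fold Nanopore coverage or 30-fold PacBio HiFi, allowing for a genome of about 4 Mb.

If lysis still fails, try Zymolyase with mixed detergents and DTT before bead beating, which shears DNA. Although sold for yeast, it contains protease, which may explain why the mixture opens Corynebacterium glutamicum. It's unproven in Brevibacterium, so test spare pellets with and without the enzyme.

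For a single strain, consider sending a pellet instead. Many providers offer extraction, often for less than a kit costs.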